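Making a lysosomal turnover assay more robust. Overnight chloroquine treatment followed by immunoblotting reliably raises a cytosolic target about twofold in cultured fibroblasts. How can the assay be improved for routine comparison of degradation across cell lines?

I would measure a degradation rate instead of overnight accumulation, which also reflects synthesis, growth and each line's sensitivity to chloroquine.

- Switch to 100 nM bafilomycin A1 for shorter treatments, and confirm once with E-64d plus pepstatin A, each at 10 µg/mL.
- Pilot a chase with 50 µg/mL cycloheximide, with and without bafilomycin, sampling at 0, 2, 4 and 8 hours. Include 10 µM MG132 to check for proteasomal turnover.
- Find an inhibitor dose that makes LC3-II accumulation plateau without toxicity in each line.
- Match confluence, serum lot and time since feeding, since all affect autophagy.
- Use fluorescent detection within its linear range, total protein normalization and a shared reference lysate on every gel.

Fit decay constants from three independent experiments. The untreated rate minus the inhibited rate estimates lysosomal degradation and is the number to compare across lines.

A twofold rise overnight may mean the target is long-lived. If little disappears by eight hours, use a 24 to 72 hour SILAC chase, corrected for growth, because cycloheximide becomes toxic and itself suppresses autophagy. For many lines, a HaloTag pulse-chase is convenient if tagging is acceptable.

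Before investing, run qPCR on your existing treatment to check that chloroquine isn't simply inducing the transcript.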